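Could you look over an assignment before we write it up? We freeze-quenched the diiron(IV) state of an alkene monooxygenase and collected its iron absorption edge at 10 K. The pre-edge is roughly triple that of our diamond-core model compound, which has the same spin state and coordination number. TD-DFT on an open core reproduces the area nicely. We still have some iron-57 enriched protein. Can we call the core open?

Not yet. Your reference doesn't control for unequal bridge bonds, which can raise a closed core's calculated area around fourfold with no terminal oxo. Support for that figure is limited, so calculate an asymmetric closed model yourself. It may match equally well.

Then use the enriched protein for Mössbauer and EXAFS. One narrow doublet argues against the distorted closed core, although two wouldn't prove it. Expect Fe–Fe distances just under 3 Å if closed and from about 3.2 Å upward if open. Write "open" if the irons prove both alike and far apart.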